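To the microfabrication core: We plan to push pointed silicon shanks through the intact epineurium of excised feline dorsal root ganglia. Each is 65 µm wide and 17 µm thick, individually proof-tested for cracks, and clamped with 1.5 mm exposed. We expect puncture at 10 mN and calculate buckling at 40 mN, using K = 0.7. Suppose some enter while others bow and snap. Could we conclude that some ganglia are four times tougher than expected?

Cracked silicon would be most people's first suspect, but your proof test screens that out. We would look instead at the way your calculation relies on a rounded, movable object to hold one end of a column still. A slender column owes much of its strength to its end restraints. If the loaded end can escape sideways, the column bends in a longer arc and gives way under far less force.

Your K = 0.7 assigns that restraint to the ganglion. The tip probably skates over the sheath on some attempts, and on others it may catch while the tissue rolls beneath it. With a free tip, your 40 mN becomes about 5 mN, half of what puncture requires. Identical ganglia could therefore give you a mixture of entries and breakages, and you would be reporting differences in contact as differences in toughness.

Even pointed shanks with a severalfold margin at K = 0.7 buckle on this tissue, so please redraw yours for the fixed-free condition, K = 2. For a given force, that takes about eight times the bending stiffness, or twice the minimum thickness. With your length and width, 10 mN calls for about 22 µm. A thicker shank needs more force to enter, so update the force, recalculate, and only then add a margin for scatter and etching tolerance. To learn whether toughness really varies, measure it with shanks too stiff to buckle, taking the peak just before the abrupt force drop that marks puncture.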